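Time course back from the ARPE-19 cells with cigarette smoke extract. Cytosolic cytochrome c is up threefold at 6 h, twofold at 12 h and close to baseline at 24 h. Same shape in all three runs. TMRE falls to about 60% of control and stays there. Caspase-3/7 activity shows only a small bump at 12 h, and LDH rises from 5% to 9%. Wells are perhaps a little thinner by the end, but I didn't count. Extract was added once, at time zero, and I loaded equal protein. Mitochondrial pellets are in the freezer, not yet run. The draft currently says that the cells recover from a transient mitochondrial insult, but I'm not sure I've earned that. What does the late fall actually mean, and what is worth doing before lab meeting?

You haven't earned recovery yet, because TMRE stays down. The late fall only shows that there is less cytosolic cytochrome c per microgram of protein in the cells you harvested. My best bet is a limited early release followed by degradation of the released protein, leaving survivors with impaired mitochondria. A single dose of extract loses its reactive components quickly, so release could well stop early.

The main alternative is that the cells which released it detached, and equal protein loading hid their loss. The small caspase and LDH changes argue against extensive death, but a minority of cells could supply the whole signal, and smoke extract can inhibit both enzymes. The third possibility is that the mitochondrial pool is depleted, leaving little to release.

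Before lab meeting, run the frozen pellets for cytochrome c, with VDAC or COX IV, beside the matching cytosols. Falling cytochrome c relative to the marker suggests depletion. A preserved ratio fits either a small release or loss of the affected cells, so it won't prove recovery. Also look up your protein assay results, since total yield per well gives a rough measure of cell loss if the volumes were the same.

If you have time for one plate, count nuclei and floaters at 0, 6, 12 and 24 hours against time-matched controls, and normalise TMRE to cell number, with FCCP as the depolarised control. If your TMRE was a whole-well reading, fewer cells could explain some of that drop. Spike extract into a control lysate to check for LDH interference. Stable counts with low TMRE per cell would support persistent injury in surviving cells. Save the medium too, and if cytochrome c is missing from both fractions, clear it of cells and blot a 10,000 × g pellet. Microglia appear to export released cytochrome c in microvesicles despite low LDH, though ARPE-19 cells may not.

For now, I'd write, "Cigarette smoke extract caused a transient increase in cytosolic cytochrome c and a sustained reduction in TMRE signal, with little detectable caspase-3/7 activation or LDH release." To claim recovery later, wash out the extract and show that membrane potential returns by 48 to 72 hours without substantial cell loss.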